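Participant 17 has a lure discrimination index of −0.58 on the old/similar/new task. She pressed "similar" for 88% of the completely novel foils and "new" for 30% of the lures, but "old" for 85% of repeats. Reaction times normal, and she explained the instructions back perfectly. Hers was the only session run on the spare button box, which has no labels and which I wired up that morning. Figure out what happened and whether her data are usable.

Almost certainly the "similar" and "new" buttons were swapped on the spare box. Exchanging them gives 88% "new" for foils and 30% "similar" for lures, with "old" unaffected. Her index becomes 0.30 minus her true "similar" rate for foils (at most 0.12), so between +0.18 and +0.30, which is ordinary.

- Before touching the wiring, press each button and check the logged code. Reversed codes confirm it.
- If the wiring is right, she probably reversed the unlabelled buttons herself. Check her practice trials and whether the pattern holds throughout.

With a confirmed wiring swap, her data are usable. Recode a copy, keep the raw file and report the correction. Otherwise, exclude her from the main lure analysis and show the recoded version as a sensitivity check. Label and test the box before reusing it.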